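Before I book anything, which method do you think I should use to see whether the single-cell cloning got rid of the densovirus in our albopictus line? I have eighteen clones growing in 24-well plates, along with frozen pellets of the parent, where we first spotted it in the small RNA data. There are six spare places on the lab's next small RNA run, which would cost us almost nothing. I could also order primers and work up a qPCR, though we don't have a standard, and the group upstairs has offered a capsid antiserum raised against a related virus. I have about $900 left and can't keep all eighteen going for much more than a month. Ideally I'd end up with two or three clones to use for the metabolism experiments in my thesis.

I'd use qPCR on DNA. It detects the viral genome directly and lets you screen all eighteen clones twice within the month, probably for $400 to $600. Small RNA sequencing would cover only six, and infected cells can yield no densoviral small RNAs, so an empty library wouldn't prove a clone cured, even though the parent had reads. The antiserum has uncertain sensitivity and cross-reactivity.

Freeze every clone as soon as you have enough cells, which takes the pressure off your deadline. Meanwhile, order two primer pairs giving 80 to 150 bp products from well-covered regions of your viral sequence, plus a pair for a single-copy host gene. You don't need a formal standard for a yes or no answer. Tenfold dilutions of parent DNA will show efficiency and how far below the parent's load you can detect.

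Extract from cells with some of their medium, and run duplicate SYBR reactions with 20 to 50 ng DNA and 300 nM primers, using 40 cycles, annealing at 60 °C and a melt curve. Include water and extraction blanks, and handle the parent last. If every clone gives the same weak signal with just one pair, suspect an integrated viral fragment and sequence the product.

Discard clear positives promptly, since the virus spreads easily between wells. Move the best five or six negatives into separate flasks with their own medium, then retest after three or four passages to give residual virus time to rebound. The spare sequencing places would be useful here for checking the finalists and parent for other viruses. If no clone is clean, reclone the one with the lowest load or obtain a fresh line and test it on arrival.

Bank three clones that pass both rounds, and test them again around your metabolism experiments. Use all three if you can, because clones can differ metabolically regardless of infection.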